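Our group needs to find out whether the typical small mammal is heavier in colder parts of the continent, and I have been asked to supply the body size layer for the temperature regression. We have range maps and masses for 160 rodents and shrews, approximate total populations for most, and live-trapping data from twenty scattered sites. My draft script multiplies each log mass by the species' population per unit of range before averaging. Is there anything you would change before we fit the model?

Yes, replace that weighted layer with Σlog(mass)/S, where S counts every species present in the cell. Range-wide densities misjudge who is locally common, which could distort your temperature coefficient. Leaving them out adds little bias unless local abundance tracks mass.

This is better established for birds than mammals, so check that correlation within your trapping sites. Then regress both layers on the effort-corrected, capture-weighted means, and keep your weights only if they improve the fit. Either layer may flatten real gradients, so your temperature effect could be understated.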